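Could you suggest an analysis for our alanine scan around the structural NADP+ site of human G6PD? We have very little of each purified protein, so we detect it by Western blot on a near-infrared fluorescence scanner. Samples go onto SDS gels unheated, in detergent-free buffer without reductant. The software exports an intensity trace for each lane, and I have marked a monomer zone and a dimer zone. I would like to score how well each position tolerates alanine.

Split your dimer zone into top, middle and bottom peaks. Integrate those and the monomer above background, and divide each area by the four-peak total. Flag positions where the top fraction rises and monomer falls relative to wild type.

A pooled dimer score could make damaging substitutions look best tolerated. Healthy enzyme runs as roughly 70% monomer under these conditions, while losing structural NADP+ binding leaves a defective dimer that holds together and lags behind. Not every lab sees this, so assay activity in both flagged and normal-looking mutants before calling any position tolerant.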